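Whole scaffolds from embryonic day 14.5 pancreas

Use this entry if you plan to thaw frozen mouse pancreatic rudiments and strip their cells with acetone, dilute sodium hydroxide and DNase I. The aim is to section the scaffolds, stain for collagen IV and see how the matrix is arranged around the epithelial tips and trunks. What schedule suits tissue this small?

Shortening the baths is not enough. At this age, mouse pancreas loses its three-dimensional structure in these reagents even with only about 8 minutes of alkali. Crosslinking beforehand is crucial, and it works on frozen-thawed rudiments.

Once the tissue has thawed, swirl it in 5 mM of the carbodiimide EDC in 0.1 M MES, pH 4.7, for 5 minutes at room temperature. The matrix will then hold its arrangement, basement membranes included, while the cells are extracted. Follow with acetone for 30 minutes, 10 mM NaOH until see-through at around 8 minutes, and 500 U of DNase I at 37°C for 30 minutes. Separate all four treatments with water rinses.

When inspecting sections, compare the pattern of collagen IV with that of a native rudiment, because collapsed matrix stains too. Nuclear and E-cadherin staining should be gone.

Resist raising the dose for extra safety, since stronger or longer crosslinking risks trapping cell-surface proteins. If an untreated batch has flattened, thaw new rudiments and begin with the five-minute EDC bath.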